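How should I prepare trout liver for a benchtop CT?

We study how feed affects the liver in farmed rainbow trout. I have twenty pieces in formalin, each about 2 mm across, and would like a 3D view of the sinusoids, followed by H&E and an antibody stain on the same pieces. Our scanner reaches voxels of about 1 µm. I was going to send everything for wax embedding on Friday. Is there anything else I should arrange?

Best answer: A CT image of unstained tissue arises from density differences between the tissue and whatever fills its spaces. Protein against wax gives a step of roughly 0.45 g/cm³, whereas protein against air gives about 1.35. Small voxels alone therefore won't guarantee visible sinusoids.

Embed only a pilot on Friday. Cut a narrow core, scan for many hours, apply drift correction and phase retrieval, and compare the slices with stained sections of that core. Wax can show cellular detail, but labs get mixed results and liver can be stubborn. If you can follow the sinusoids, embed the rest.

If you can't, freeze-dry the fixed pieces. Use spares to choose acid strength, timings and scan settings, and confirm that your dryer tolerates ethanol.

1. Acidify the formaldehyde-fixed tissue with acetic acid. Skip eosin, which is unnecessary and can limit later analyses.
2. Wash in phosphate-buffered saline, then in ultrapure water to remove salts.
3. Dehydrate in ethanol, snap-freeze and lyophilise to constant mass.
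4. Mount rigidly in a dry, closed, thin-walled holder, with no wax or glue entering the pores.
5. Scan dry, with several voxels across a sinusoid. Voxel size is effective detector pixel size × R1/(R1 + R2), where R1 runs from source to sample and R2 from sample to detector. Check that sinusoids continue through the slices.
6. Rehydrate, embed in paraffin, section and stain. Match slides to the volume by their vessels, allowing for deformation.

Architecture should largely survive, but pieces may end up at about 30% of their volume, or two-thirds of their length. Measure them before and after drying, and inspect for cracks and ice damage. The support for drying is thin and comes from human liver, so validate it in trout by processing an adjacent piece conventionally and comparing both morphology and your antibody.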